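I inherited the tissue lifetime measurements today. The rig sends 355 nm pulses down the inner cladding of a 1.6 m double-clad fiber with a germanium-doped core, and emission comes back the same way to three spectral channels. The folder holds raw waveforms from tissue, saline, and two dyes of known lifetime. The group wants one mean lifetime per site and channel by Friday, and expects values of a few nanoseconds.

My first impulse is to take the centroid of each full trace, but the doped core fluoresces too. Its spectrum overlaps the tissue's, so our filters will let it through.

What matters is where that glow starts. If the whole fiber glowed, I would need subtraction or another probe. With a cladding launch, though, it comes mainly from the input end, probably because ultraviolet in the core is quickly absorbed and cladding light barely overlaps the core. Tissue light therefore arrives a round trip later: Δt = 2nL/c, with group index n, length L, and light speed c. For my fiber, that is about 16 ns.

So I can cut the glow out by time, and I need to. A burst carrying a fraction f of the signal shifts the centroid earlier by roughly fΔt. Just a tenth would cost me about 1.6 ns.

Here is what I will do:

1. I will confirm that the launch puts as little light as possible into the core.
2. I will overlay saline and tissue. Both should show the early burst, and only tissue should show the later pulse.
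3. I will open a gate in the valley, keeping the whole tissue rise and five to seven lifetimes, and subtract the constant baseline.
4. I will find each channel's t₀ by subtracting the first dye's known lifetime from its gated centroid.
5. I will calculate the intensity-weighted mean τ = ΣtI(t)/ΣI(t) − t₀ from the gated signal I(t).
6. I will check that saline is flat inside the gate, the burst is unsaturated, probe distance leaves τ unchanged, and the second dye reads correctly.

If saline still slopes, I will subtract it or use more fiber. Fluorescent glue at the tip would get through my gate. Experience with this approach is narrow, so I want to see the valley myself before trusting it.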